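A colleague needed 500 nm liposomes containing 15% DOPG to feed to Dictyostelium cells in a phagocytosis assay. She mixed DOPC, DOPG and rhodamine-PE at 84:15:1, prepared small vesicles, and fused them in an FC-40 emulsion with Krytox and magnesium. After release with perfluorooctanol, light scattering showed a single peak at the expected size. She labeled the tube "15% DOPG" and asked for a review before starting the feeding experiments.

Measure the product and starting mix by LC-MS with internal standards before trusting that label. Droplet fusion and release keep DOPG roughly three times as well as the other two lipids, so its share may have more than doubled. Calculate each lipid's final-to-initial signal ratio relative to DOPG's, divide its target fraction by that retention, and rescale the results to total 100%. Expect a new recipe near 5.5% DOPG. Because this adjustment is unproven, try 4%, 6% and 9%, and confirm the finished composition before feeding any cells.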